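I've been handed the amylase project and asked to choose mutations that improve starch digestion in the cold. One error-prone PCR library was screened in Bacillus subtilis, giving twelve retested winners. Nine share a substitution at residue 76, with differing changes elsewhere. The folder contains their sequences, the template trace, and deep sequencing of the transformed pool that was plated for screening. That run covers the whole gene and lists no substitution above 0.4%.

Nine out of twelve makes residue 76 the obvious lead. When would that count mislead me? It would if the change had been abundant before screening, as happens when a minor template variant or early copying error spreads through a bottleneck. Its carriers then pick up assorted mutations and look independent. A template trace cannot exclude that, so I would ordinarily want about four unscreened clones sequenced.

Here, though, the very pool that went onto the plates has been read deeply, and nothing exceeds 0.4%. There was no dominant background. At that frequency, I would expect at most 12 × 0.004, or about 0.05, carriers among twelve random clones, and I have nine. A handful of extra colonies would tell me nothing new. I'll rank by recurrence.

First, I'll list all the changes in each winner, silent ones included, and confirm that no sequence is being counted twice.

Second, I'll put the residue 76 substitution at the top. Below it will go any other repeats, followed by different substitutions that sit close together or alter the chemistry in the same way. The three winners without the lead mutation deserve a look, since they may have found another route to cold activity.

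Third, I'll streak the parent to a single colony, verify its gene, and introduce each shortlisted change on its own.

Fourth, I'll transform fresh cells and measure starch digestion at the screening temperature, with replicate cultures and the parent alongside. The counts tell me what to build, while this assay will tell me how much each change helps.

Last, if a secondary candidate does nothing alone but originally appeared with the residue 76 change, I'll test the pair before dropping it.

I can order the mutagenic primers today, starting with residue 76.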